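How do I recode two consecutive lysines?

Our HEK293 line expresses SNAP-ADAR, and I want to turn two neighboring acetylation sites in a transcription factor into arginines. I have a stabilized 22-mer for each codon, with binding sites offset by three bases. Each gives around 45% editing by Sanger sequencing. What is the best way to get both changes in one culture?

Best answer: Most people would deliver the guides a day apart or order one covering both codons, but that assumes a stable guide stays parked on its target. Short SNAP-ADAR guides seem to let go after editing, leaving room for the next one.

Start by putting your two guides in the same transfection mix at their working doses, for example 2 pmol each in 150 µL for 50,000 cells. If your editor is inducible, keep it induced from 24 hours beforehand.

In parallel, pair each guide with a non-overlapping, enzyme-recruiting guide at the same total dose. Add complementary DNA to trap residual guides before reverse transcription, then score each site's peak heights as G/(A+G).

If the yields hold up, carry on. A drop with either kind of partner points to enzyme supply or delivery, so titrate. Only a drop unique to the overlapping pair justifies staggering or redesign. Direct support for this approach is narrow, which is why the controls matter. To learn whether both edits share a transcript, sequence individual amplicons.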